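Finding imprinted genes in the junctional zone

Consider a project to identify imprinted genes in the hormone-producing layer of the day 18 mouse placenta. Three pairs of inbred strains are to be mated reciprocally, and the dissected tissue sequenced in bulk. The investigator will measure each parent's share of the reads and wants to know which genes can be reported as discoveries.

A large, repeatable maternal bias does not establish a discovery, even after correction. Adjusting against bulk maternal tissue works well for the transcriptome overall. Nevertheless, in certain crosses at least, the new autosomal calls remaining in late mouse placenta are exclusively maternal, while validated genes are about half paternal. Many candidates are expressed in maternal cells alongside invasive trophoblast. Carry-over from these cells probably explains the excess, though some candidates could be imprinted in the trophoblast itself.

After correcting and filtering, separate out X-linked genes, which are expected to favour the mother. Count maternal and paternal calls among novel and validated autosomal genes, then locate each novel maternal gene in an age-matched cell atlas. An even split with no maternal-cell expression permits standard validation. A nearly one-sided maternal split, or expression in maternal interface cells, leaves the question open.

Embryo transfer to a genetically distinct recipient may help decide a key gene. Pending evidence of fetal bias, the investigator should label these candidates unresolved and omit them from both the discovery count and downstream imprinting analyses.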